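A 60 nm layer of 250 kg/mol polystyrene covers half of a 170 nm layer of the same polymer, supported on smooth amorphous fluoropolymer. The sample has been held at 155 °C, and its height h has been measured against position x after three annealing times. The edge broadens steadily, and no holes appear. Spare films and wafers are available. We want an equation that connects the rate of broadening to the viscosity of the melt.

Begin with the driving force. Surface tension γ creates a pressure p = −γ ∂²h/∂x². In a thin film of viscosity η, the horizontal velocity obeys η ∂²u/∂z² = ∂p/∂x.

The top surface is stress-free. At the bottom, allow sliding through u = b ∂u/∂z, where b is the slip length. Integrating gives u = (1/η)(∂p/∂x)(z²/2 − hz − bh), so the flux is −(1/3η)(∂p/∂x)(h³ + 3bh²). With v = γ/η, conservation of volume yields

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

For a shallow step, h stays near h₀, the base plus half the step. Slip then simply multiplies v by F ≈ 1 + 3b/h₀. A no-slip fit therefore looks good but returns η/F.

Next find b. Monomer friction alone gives b_ideal = aN[1 + (N/Ne)²], for N monomers of size a, with Ne between entanglements. Gentle flow probably leaves some chains adsorbed, n per chain cross-section, and their drag sets a limit b* = aNe/n. The frictions add, so 1/b = 1/b_ideal + 1/b*.

Use a = 0.3 nm, Ne = 517 and n = 0.45 together, since n depends on that choice of Ne. Then b is about 30 nm at 10 kg/mol but plateaus near 300–350 nm above roughly 100 kg/mol. Here N = 250,000/104 ≈ 2,400, so b_ideal ≈ 16 µm and b ≈ 340 nm. Even after this suppression, b exceeds h₀ = 200 nm. Thus F ≈ 6, and sliding supplies five sixths of the flux.

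Because v and F appear as a product, measure v separately. Anneal an identical film on bare silicon alongside, and fit it with b = 0 to get η = γ/v. Fix v and the thicknesses, then fit b numerically on the fluoropolymer.

The derivation formally requires b much smaller than h, so expect b to be somewhat underestimated. Verify collapse against x/t^(1/4) and agreement at another thickness. If scaling fails beyond the initial transient, consider a strong-slip model.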